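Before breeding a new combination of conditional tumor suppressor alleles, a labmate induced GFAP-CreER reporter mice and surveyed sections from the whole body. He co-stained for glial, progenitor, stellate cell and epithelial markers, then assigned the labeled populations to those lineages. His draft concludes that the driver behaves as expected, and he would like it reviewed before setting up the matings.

Sparse recombination in skin endothelium can occur with GFAP-CreER, and it can yield nearly complete angiosarcoma penetrance when Ptpn12 is deleted with Pten and Trp53. Deleting just the latter two gives no vascular warning. His survey covered the body, but none of his markers identifies endothelium.

He should restain with CD31, prioritizing head, extremity and perianal skin, then select vessels and inspect their lining for reporter by confocal. He should report the labeled fraction from thousands of endothelial cells across mice. Only one line supports this concern, so his own counts must decide.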